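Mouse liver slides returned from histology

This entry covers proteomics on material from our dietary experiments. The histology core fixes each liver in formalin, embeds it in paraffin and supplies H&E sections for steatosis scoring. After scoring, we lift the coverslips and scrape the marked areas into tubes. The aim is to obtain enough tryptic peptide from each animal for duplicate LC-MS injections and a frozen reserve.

1. De-crosslink in 2% SDS, 300 mM Tris, pH 8. **Keep DTT and iodoacetamide out of this lysate.** Their customary addition here can forfeit up to four fifths of the peptides, probably because of eosin.
2. Shake the cleared extract for 10 minutes with SP3 beads (10 µg per µg of protein) and 2.5 volumes of acetonitrile to capture the protein.
3. Rinse on the magnet with 70% ethanol twice, then acetonitrile once. Washing at this point protects the yield, whereas washing after alkylation cannot be trusted to restore it.
4. In 80 µL of 50 mM ammonium bicarbonate, break disulfides with 10 mM DTT (45 minutes, 50 °C). Cool, then cap cysteines with 20 mM iodoacetamide (45 minutes, 22 °C, dark).
5. Digest overnight at 37 °C with 1:50 trypsin, and repeat the dose for four hours.
6. Remove lingering SDS by adding formic acid to 1%, then acetonitrile to 95%. Bind for 10 minutes, rinse with acetonitrile and elute in 2% DMSO.

Support for this order comes only from human brain, so first compare peptide yields from spare stained and unstained liver in both orders.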